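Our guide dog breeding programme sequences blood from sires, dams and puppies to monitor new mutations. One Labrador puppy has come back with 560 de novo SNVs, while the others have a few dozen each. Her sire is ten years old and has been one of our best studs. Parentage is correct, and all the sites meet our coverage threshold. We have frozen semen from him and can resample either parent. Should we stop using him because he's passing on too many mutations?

The natural first move is to retest the puppy from a cheek swab, but that would confirm inherited variants just as readily as new ones. If most of a parent's white cells descend from a cell that lost a chromosome segment, variants on that segment go unseen in the blood while still reaching the puppies. The intact copy can supply enough reads to meet your threshold.

Instead, draw a chromosome map of the 560 sites. Should they bunch in one place, divide heterozygous by homozygous genotype counts there for each parent and compare with your other Labradors. You are looking for an unusually low ratio alongside scattered reads matching the puppy's alleles.

Purebred dogs often have long homozygous runs anyway, and this explanation rests on limited human evidence, so confirm it in the sire's semen or the dam's skin. Finding the alleles in about half the reads shows that the parent carried them all along.

Then recount outside that region. A total normal for the parents' ages gives you no mutation-rate reason to retire him.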